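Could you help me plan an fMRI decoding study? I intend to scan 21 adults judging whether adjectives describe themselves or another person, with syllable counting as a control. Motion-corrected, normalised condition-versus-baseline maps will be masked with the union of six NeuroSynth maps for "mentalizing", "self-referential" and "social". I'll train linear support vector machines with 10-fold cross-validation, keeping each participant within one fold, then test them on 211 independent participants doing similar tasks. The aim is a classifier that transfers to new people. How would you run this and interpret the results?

The design is sound, and I would run it as planned. Above-chance accuracy in the 211 independent participants would show that the classifiers transfer to new people.

Train self-versus-other, self-versus-control and other-versus-control classifiers with balanced classes. Keep feature scaling and any tuning inside the training folds, or fix the cost parameter beforehand. Then refit on all 21 participants, freeze the weights and apply them once to the test maps, using the same space, voxel grid and mask.

The mask could leave out informative voxels, but that would mainly cost some accuracy. Because it was chosen without reference to your participants' labels, it cannot manufacture successful transfer. The union of six maps should also cover the main candidate regions, including medial prefrontal cortex, precuneus and the temporoparietal junctions, while reducing the features you must fit with a small sample. I would keep it.

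Report within-person forced-choice accuracy against 50% chance, with confidence intervals across participants and results for each test task. Give the external test most weight, since cross-validation with 21 people is noisy. Expect either social condition to separate from syllable counting more easily than self from other, because those comparisons also differ in semantic processing. Successful self-versus-other transfer would mean that these regions carry a pattern, consistent across people and similar tasks, that distinguishes who is being judged.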